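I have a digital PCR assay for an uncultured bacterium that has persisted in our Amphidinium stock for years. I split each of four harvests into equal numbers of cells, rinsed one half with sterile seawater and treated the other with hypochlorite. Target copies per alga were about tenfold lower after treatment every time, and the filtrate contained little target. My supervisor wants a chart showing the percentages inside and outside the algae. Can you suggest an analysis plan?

A chart showing 90% outside could mislabel a real endosymbiont. Digital PCR counts only amplifiable DNA, and hypochlorite might damage DNA within the algae. Alternatively, the bacterium might multiply internally but have an abundant external stage. Both effects would repeat across your harvests, as would ordinary surface attachment. Internal damage remains a hypothesis, so you cannot correct for it.

1. Plot both measurements with the filtrate, state those three explanations, and write "closely associated, location unresolved."
2. Check whether the bacterium belongs to an obligately intracellular clade, and screen by 18S sequencing for alternative hosts.
3. Get your percentages from fluorescence in situ hybridization on unbleached cells, using specific and antisense probes. Score many cells in orthogonal confocal views, adding electron microscopy if available.
4. Find the fraction of probe-positive algae by flow cytometry. For a 16S assay, bacteria per positive cell = copies per rinsed alga ÷ (16S copies per genome × fraction positive), including attached bacteria.
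5. Repeat at several culture ages, because abundance changes with growth.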